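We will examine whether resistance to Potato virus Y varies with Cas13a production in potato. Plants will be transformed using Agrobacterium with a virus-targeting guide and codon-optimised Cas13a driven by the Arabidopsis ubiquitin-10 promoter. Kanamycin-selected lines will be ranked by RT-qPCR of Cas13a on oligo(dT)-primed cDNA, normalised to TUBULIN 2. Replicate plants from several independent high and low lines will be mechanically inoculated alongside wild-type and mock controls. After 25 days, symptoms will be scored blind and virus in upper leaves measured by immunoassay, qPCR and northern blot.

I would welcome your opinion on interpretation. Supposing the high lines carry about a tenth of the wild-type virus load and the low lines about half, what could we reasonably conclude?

The lines are ranked by Cas13a transcript, whereas it is the protein that acts on the virus. For that to mislead, lines with more message would have to make no more enzyme, or even less, than lines with little message.

There is little reason to expect that here. Every line carries the same promoter, coding sequence and untranslated regions in the same potato background, so translation efficiency and protein turnover should be similar. Independent transformants differ mainly through insertion site, copy number and silencing, all of which act largely on transcript abundance, which is what you measure. Oligo(dT) priming also favours mature, polyadenylated message. Protein need not rise in exact proportion, but you only need to separate high from low. An occasional misranked line would tend to blur the groups and shrink their difference, and would be very unlikely to create a fivefold gap across several independent lines. Transcript is therefore an adequate measure for this comparison.

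The rest of the design supports a straightforward reading. Independent lines guard against an insertion or tissue culture effect peculiar to one transformant, blind scoring protects the symptom data, and the immunoassay and two RNA methods measure virus accumulation in complementary ways. Sampling upper leaves means that you are measuring systemic infection, away from residual inoculum.

Provided the pattern is consistent among lines, with the line treated as the unit of replication, you could reasonably conclude that the construct confers partial resistance to Potato virus Y and that resistance is stronger in lines expressing more Cas13a. At 25 days, systemic virus load is reduced by about 90% in high lines and 50% in low lines, leaving the high lines with about a fifth as much virus as the low ones. Milder symptoms in the same order would show that this reduction also lessens disease.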